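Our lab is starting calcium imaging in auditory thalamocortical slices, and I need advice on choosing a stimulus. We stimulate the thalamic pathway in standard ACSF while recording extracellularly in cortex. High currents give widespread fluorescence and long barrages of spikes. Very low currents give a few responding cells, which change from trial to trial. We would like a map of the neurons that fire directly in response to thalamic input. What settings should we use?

You probably need to change the bath, because there may be no suitable current in standard ACSF. The barrages are UP states, recurrent bursts whose spikes look like direct ones at imaging speeds. They often ignite at less current than short-latency spiking requires, probably through a few excitable deep cells. Strong stimuli therefore overcount, while weak ones leave the unreliable handful you see.

Start by locating the biggest early field response in layer 4 and imaging there. Keep an electrode in layer 5 afterward, where UP states appear as sustained activity in the 0.5–3 kHz band. Increase the current until a 40 Hz, four-pulse train triggers them on successive trials, and save a reference movie.

Next, perfuse high-divalent ACSF, made with about 4 mM CaCl₂ and 4.2 mM MgCl₂ and no phosphate or sulfate. An alternative is 40 μM APV. What matters most is that the same current now gives no UP states but an unchanged early field potential, indicating that the input has survived. If bursts continue, ease the current down and repeat the test in both baths. You will often settle at 50–100 μA, but each slice needs calibrating.

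With the network suppressed, average nine or more trials free of UP states. A responder is a cell whose ΔF/F clears three baseline standard deviations over about 130 ms. Then wash out and make sure the reference pattern recovers.

Validate by patching several responders, expecting monosynaptic spikes within 10 ms and with less than 1 ms of jitter. Use cell-attached recordings to learn what imaging misses, and finish with CNQX plus APV to identify antidromic cells.

Either treatment can conceal targets, since divalents raise threshold and APV weakens summation. The threshold ordering also rests on little data, so compare both thresholds yourself. If dependable, pulse-locked spikes come well before UP states, standard ACSF may do.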